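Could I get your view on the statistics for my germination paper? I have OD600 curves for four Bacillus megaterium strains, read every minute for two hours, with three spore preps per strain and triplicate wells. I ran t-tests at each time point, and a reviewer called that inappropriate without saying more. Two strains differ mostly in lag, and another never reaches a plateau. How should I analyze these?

I'd reduce each curve to a few meaningful numbers and compare those, with the spore prep as the replicate. The reviewer probably objects to running about 120 correlated tests per comparison, and to pseudoreplication if you counted wells as independent.

Blank-correct each well, normalize to its starting OD and extract the following:

- For lag, use the time at which the steepest tangent crosses the starting baseline.
- For maximum rate, use the steepest slope over a fixed window of about five minutes.
- For extent, use the percentage OD loss at 120 minutes, which requires no plateau.

Average the triplicate wells to give n = 3 per strain. Run a one-way ANOVA on each measure, followed by Tukey's test, or Dunnett's if you only compare against wild type. Include day as a block if strains were run in matched batches, and log-transform lag if its spread grows with the mean.

Avoid fitting a sigmoid to the strain that never plateaus, because its asymptote will be poorly determined. If the reviewer wants a whole-curve comparison, area under the curve is simplest, though it blends lag, rate and extent.

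Show mean curves alongside the individual prep values, and report differences with 95% confidence intervals, since a nonsignificant result from three preps doesn't establish equivalence. None of this requires new experiments.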